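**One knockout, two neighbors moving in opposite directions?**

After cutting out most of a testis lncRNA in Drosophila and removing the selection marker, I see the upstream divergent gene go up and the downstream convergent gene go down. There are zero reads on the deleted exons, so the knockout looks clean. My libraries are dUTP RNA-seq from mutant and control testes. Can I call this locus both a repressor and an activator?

**Best answer**

Not yet, because losing terminators on both strands could give the same pattern. A surviving upstream start could send RNA backward through the convergent gene, possibly suppressing it. Meanwhile, an unannotated antisense RNA could extend into the divergent gene and inflate its counts. Those empty exons tell you nothing about either promoter.

Load unique alignments into a browser, split by strand and genotype, and include both neighbors. Zoom the vertical axis in on weak signal. Look for control transcripts that begin outside your cuts and end between them, then check whether their mutant versions reach a neighbor.

If so, test stranded counts in retained windows on each side of the deletion. Use reads per kilobase per million mapped reads to compare the extension with the divergent gene's gain. Check continuity by assembly and strand-specific RT-PCR, and see whether the changes vanish in tissue where those promoters are inactive.

With readthrough present, claim only an allele effect. Putting a terminator back would test causation. How often this happens is not established, so let your own tracks decide.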